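A metabolic engineer who finds no sugar-free scaffold left in bacteria making a sugar-bearing antibiotic naturally assumes that sugar is plentiful. Yet adding the sugar pathway can collapse total output, for unknown reasons, and removing pathways that drain its precursor can still raise production greatly. Complete conversion conceals the loss.

Likewise, a fungus growing densely on agar barely colours in response to a distant bacterium, possibly because each cell gets too little inducer. Sparse growth colours clearly. In both systems, other consumers of a supply may govern the result while attracting no attention.

**Worked case**

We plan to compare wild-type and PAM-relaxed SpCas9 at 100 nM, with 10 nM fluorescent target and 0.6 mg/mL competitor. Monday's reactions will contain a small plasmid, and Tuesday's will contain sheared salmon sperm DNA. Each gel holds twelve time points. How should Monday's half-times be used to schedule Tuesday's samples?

The schedule carries a measurement from one competitor to another. Different consumers can leave very different amounts of a common supply, and a relative measure may hide this. Cas9 corresponds to the inducer and competitor DNA to the crowd of cells, while a half-time, like percentage conversion, ignores how much product forms. The resemblance establishes no mechanism, but warns that Tuesday's gels could be wasted.

The direction has to be known from experience: sheared genomic DNA inhibits far more than the same mass of plasmid. Wild-type rises nearly as promptly, but to a plateau near 20%, and relaxed variants remain at baseline.

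Schedule from separate pilots of each competitor at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Choose a dose at which both enzymes yield product, spread samples from seconds to two hours, and report amplitudes beside rates. If a curve is flat, reduce the competitor before adding later points.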